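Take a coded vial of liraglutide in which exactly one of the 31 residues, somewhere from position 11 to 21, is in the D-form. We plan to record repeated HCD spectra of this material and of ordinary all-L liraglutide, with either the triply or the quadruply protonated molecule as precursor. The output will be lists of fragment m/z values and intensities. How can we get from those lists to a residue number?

Each spectrum arises as precursor ions break at competing backbone bonds. Cleavage after residue k gives y(31 − k), whose mass is the same for either handedness. Only its abundance can carry the information.

To remove differences in overall signal, define p = fragment intensity / summed intensity of all matched fragments, matching within 10 ppm and keeping charges separate. Then calculate Δ = mean p(vial) − mean p(all-L) over 20 spectra each, and test it with a t-test.

Nothing in this reasoning guarantees that an observed fragment has a useful Δ. That depends on the precursor, for reasons still unknown. From 3+, the fragment set is complete but the site does not show. From 4+, doubly charged y ions near the site gain intensity. The b ions and triply charged y ions do not mark it.

Inverting the index, a gain in y(n) points to residue 31 − n and the one before, so y14 would suggest 17 and 16. That offset rests on few sites, and a flat Δ would not exclude inversion.

We therefore isolate 4+, tune from 20% normalised collision energy for contrast, and confirm the candidates against synthetic epimers.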